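A fading primer band looks like proof of successful digestion. But if the polymerase Dpo4 remains in the cooled mixture, it can be extending those short DNA strands into double-stranded dimers, which the digesting enzyme cannot attack.

Similarly, plentiful labelled carbon dioxide suggests that a sediment respired briskly. Some may have formed later, in the storage vial, where mercuric chloride sometimes fails to stop the cells. Both mixtures keep reacting before they are read.

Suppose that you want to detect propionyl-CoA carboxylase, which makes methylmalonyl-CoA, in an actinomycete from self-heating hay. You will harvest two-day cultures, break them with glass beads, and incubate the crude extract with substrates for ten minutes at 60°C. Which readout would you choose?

The product lingers in an active mixture, so a later form may replace it.

| Earlier form | Exposed to | Later form |
|---|---|---|
| Primer | Polymerase | Dimer |
| Labelled substrate | Surviving cells | Carbon dioxide |
| Methylmalonyl-CoA | Hot extract | Methylmalonate |

Measuring the thioester alone risks a false negative. Unlike the polymerase or the cells, the extract can't be removed, because it supplies your enzyme.

Hot extracts can hydrolyse this thioester faster than it accumulates, without metabolising it further. For your organism that is only a suspicion, so spike authentic methylmalonyl-CoA into extract at 60°C. If it persists, direct chromatography will do. If it yields methylmalonate, look first for that acid: supply 40 mM [¹³C]bicarbonate, sample at 0, 5 and 10 minutes, dry, silylate, and seek rising, ATP- and propionyl-CoA-dependent [¹³C]methylmalonate by GC-MS.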